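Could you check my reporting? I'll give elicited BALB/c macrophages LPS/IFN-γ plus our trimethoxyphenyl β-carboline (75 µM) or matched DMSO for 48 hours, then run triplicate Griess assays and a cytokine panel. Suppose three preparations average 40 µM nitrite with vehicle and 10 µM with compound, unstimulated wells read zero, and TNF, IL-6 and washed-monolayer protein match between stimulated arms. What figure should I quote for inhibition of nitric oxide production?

Quote 75% inhibition at 75 µM, measured as nitrite accumulation over 48 hours. With the unstimulated wells at zero, that's simply (40 − 10)/40.

At that concentration I'd wonder whether you just had fewer living macrophages. But explaining this drop would take the loss of roughly three quarters of them, and dead cells tend to detach or leak, so washed-monolayer protein would fall. Early killing would also cut TNF and IL-6. All three match between arms, so cell loss isn't a credible explanation, and the DMSO is matched too.

I'd calculate the percentage for each preparation against its own vehicle control, then report the mean and standard deviation with n = 3.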